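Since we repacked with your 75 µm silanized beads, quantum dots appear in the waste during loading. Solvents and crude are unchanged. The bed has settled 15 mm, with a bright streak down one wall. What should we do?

Repack the column. The settling and bright streak strongly suggest a channel along the wall, which lets dots bypass the beads. Topping up alone will probably leave that channel open.

First elute the retained dots and save the loading waste, since you can concentrate and reload it. Empty the column and check that the frit is intact and seated. Slurry the beads in isopropanol or ethanol, which wet silanized glass well, and pour in one continuous addition while tapping the upright column. Pump five to ten bed volumes at about 1.5 times your highest working flow, within the pressure rating. Once the height stays constant, lower the adapter onto the bed, or top up and settle again until there is no gap. Then flush thoroughly with your usual loading solvent, since leftover packing alcohol can dissolve the oily film of crude that holds dots on the beads.

Test with a tenth of your normal load under UV light. You should see a level band near the inlet and no dot emission in the waste. If the streak returns in the same place, look for a partly blocked inlet frit or a poor seal.

If the band is level but dots still escape, the new beads may have less surface area or a different coating from the old ones. Halve the loading flow, then reduce the load or lengthen the bed. A water drop should bead on a layer of the dry packing. If it soaks in, suspect poor silanization and try another lot.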